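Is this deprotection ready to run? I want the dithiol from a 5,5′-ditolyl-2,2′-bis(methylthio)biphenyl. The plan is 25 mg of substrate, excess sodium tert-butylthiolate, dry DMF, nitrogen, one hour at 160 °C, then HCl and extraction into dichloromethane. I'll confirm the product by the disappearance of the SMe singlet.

Best answer: Your test shows that something has left, and assumes a harsh step did nothing else. Reaction mixtures often do extra chemistry, whose products then get misnamed. Amine bases added to peptides just to adjust pH, for instance, can carry aldehydes that make new, heavier peptides.

With your biaryl, hot thiolate can expel one sulfur and give mainly the dibenzothiophene, though how generally is unknown. That also lacks the singlet, so you could pass a product containing no thiol.

Add soft-ionization accurate mass first, and settle the sulfur count before asking whether anything has oxidized. A loss of 62.019 indicates ring closure, against 28.031 for dithiol or 30.047 for disulfide. Treat a finely split bay-proton signal around δ 8.2–8.7 as an early warning. If a sulfur has gone, try a cooler or shorter run and count again.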